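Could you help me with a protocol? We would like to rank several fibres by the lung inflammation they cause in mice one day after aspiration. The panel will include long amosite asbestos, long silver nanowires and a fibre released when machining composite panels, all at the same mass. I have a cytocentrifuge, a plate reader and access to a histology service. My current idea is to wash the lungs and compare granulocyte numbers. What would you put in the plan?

The biggest change I would make is to examine unwashed lung at the same time point. Mass for mass, long amosite causes more severe lesions than long silver nanowires but can return fewer granulocytes, sometimes barely distinguishable from vehicle. Washings contain only free airspace cells and do not show thickening or infiltrates within the tissue. Adding total cells, or protein and lactate dehydrogenase on your plate reader, can still leave the lesions undetected. Your composite fibre needs checking in its own right.

First, add a vehicle group and keep the amosite as your long-fibre control.

Second, state each dose as fibre number as well as mass. For uniform wires, number = dose mass / (density × π × diameter² × length / 4), in consistent units.

Third, run a well-replicated check at 24 hours. Lavage one lung from each mouse, recording fluid recovery, and send the other for lesion scoring by someone blind to treatment. Stain both for neutrophils, noting how many the unwashed lung holds and what share remains after washing.

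Fourth, compare the order from counts with the order from lesions. Where they agree, you can continue with lavage and spare the extra animals.

Fifth, where they disagree, I would begin by trying both readouts together, though I cannot promise a truer ranking from it. One arrangement uses two sets of identically dosed mice. Wash the lungs of the first three times with 800 μl of ice-cold sterile saline. Leave those of the second unwashed, instil 10% formalin and fix for 4 hours. Embed in paraffin, cut 4 μm sections from every lobe, and stain with haematoxylin and eosin.

Finally, give each readout its own column and mark conflicting pairs as unresolved. Do not describe any long fibre in your panel as mild until you have seen its tissue.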